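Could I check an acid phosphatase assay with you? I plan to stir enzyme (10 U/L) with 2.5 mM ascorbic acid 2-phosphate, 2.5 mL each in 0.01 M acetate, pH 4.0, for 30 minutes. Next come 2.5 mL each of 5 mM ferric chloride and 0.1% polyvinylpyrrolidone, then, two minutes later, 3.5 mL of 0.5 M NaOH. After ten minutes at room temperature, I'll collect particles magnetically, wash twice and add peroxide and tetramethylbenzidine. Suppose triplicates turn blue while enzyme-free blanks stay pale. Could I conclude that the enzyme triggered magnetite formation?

Yes, that would be a reasonable conclusion. The enzyme releases ascorbate, ascorbate reduces some Fe(III), and alkali precipitates the mixed iron as magnetite, which catalyses the colour reaction.

Let me check whether you'd make enough Fe(II). You have 0.025 U working for 30 minutes, so at its nominal rate you'd get roughly 0.75 µmol of ascorbate. That reduces about 1.5 µmol of your 12.5 µmol of iron. Magnetite needs one Fe(II) in every three iron atoms, so up to roughly a third of the iron could convert. That limits the yield, but a few tenths of a milligram is ample catalyst. Your 1.75 mmol of NaOH also easily overwhelms the acetate.

Could ferric iron alone give the blue? It can oxidise tetramethylbenzidine, but without reductant it precipitates as a barely magnetic hydroxide, which collection and washing largely remove. Your blanks contain just as much iron and substrate, so their staying pale rules out both carryover and spontaneous hydrolysis as the explanation. I'd run it as planned.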